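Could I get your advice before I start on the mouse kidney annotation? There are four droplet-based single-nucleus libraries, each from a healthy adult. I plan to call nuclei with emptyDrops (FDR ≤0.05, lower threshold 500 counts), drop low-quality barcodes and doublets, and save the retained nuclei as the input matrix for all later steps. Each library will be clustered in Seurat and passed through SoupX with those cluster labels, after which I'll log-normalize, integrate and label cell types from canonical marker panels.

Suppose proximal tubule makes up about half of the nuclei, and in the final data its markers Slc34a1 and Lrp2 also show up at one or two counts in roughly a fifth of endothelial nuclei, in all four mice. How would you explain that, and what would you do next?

Let's ask how tubule RNA could reach an endothelial barcode. Isolating nuclei releases RNA from every cell, and proximal tubule is both abundant and RNA-rich, so it dominates the background in every mouse. Missed doublets would bring many counts across a whole tubule programme. One or two counts in a fifth of nuclei, roughly 0.3 per nucleus, fits a thin background much better.

Could saving only the retained nuclei have spoiled the correction? SoupX normally learns its profile from empty droplets, so with this matrix we must supply a profile ourselves, usually the summed nuclear counts. That would mislead badly for these genes if they were common in the soup but rare among retained nuclei. Here half the nuclei are proximal tubule, so both markers will be well represented. The substitute will underrepresent cytoplasmic and mitochondrial RNA and may shift the estimated contamination fraction, but it is unlikely to be the main explanation. SoupX commonly leaves some sparse counts even with a directly measured profile.

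We should read this as residual ambient RNA and keep the endothelial labels, provided Pecam1, Flt1 and Emcn support them. Next, we check that the positive nuclei are scattered through the endothelial clusters and that immune cells and podocytes carry similar traces. We should also keep the raw matrices, since SoupX's default workflow needs them and they let us check the profile. If the residue disturbs clustering, we can rerun each library with its empty droplets, estimating contamination from tubule markers in non-tubular nuclei. Otherwise, we can proceed without discarding these nuclei or naming a new subtype.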